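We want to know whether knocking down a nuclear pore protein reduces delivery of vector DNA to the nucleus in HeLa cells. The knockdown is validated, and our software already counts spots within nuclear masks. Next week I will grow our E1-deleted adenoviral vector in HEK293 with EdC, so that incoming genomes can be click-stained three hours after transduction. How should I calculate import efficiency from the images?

Change the vector labeling first, or you will probably have no genomes to count in either group. EdC fails to mark adenoviral DNA usefully in HEK293 producers, even though they make vector.

Supply 5-vinyl-2′-deoxyuridine (VdU) from 4 hours after infection until harvest. Pick a dose up to 50 µM in a small HEK293 pilot, checking infectious yield and signal in viral replication compartments. Detect it in fixed samples with fresh 50 µM acridine orange–6-methyl-tetrazine in PBS for 4 hours at 37°C. You need this intercalating probe because common tetrazine dyes can leave VdU undetected.

Next, stain purified particles with the probe and a far-red hexon label. Determine the proportion of hexon spots that exceed a threshold set on unlabeled vector.

For import, divide nuclear genome spots by all cell-associated genome spots, using one vector batch for both groups. The probe also binds host DNA, so first confirm that single genomes stand out against nuclei of cells given unlabeled vector. Until they do in your control cells, an empty nucleus says nothing about the knockdown.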